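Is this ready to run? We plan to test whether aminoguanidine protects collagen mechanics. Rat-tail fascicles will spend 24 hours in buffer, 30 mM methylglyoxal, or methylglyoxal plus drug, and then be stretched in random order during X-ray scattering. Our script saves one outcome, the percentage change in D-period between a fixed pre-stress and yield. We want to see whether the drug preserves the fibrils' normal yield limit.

That single outcome hangs on a reference that your incubations could alter, and a shrinking reference makes an unchanged quantity look larger. Chlorine measurements by mass spectrometry run high in this way when they are divided by reagent ions that phosphorus has depleted.

Here the vulnerable quantity is the pre-stress period, D₀. A drug that only prevented its shortening would seem to rescue a yield limit that might never have moved.

Change the script first. Methylglyoxal at this dose cuts D₀ by 1–2 nm, while native fibrils gain only about 2.4 nm before yielding. Save the periods and stresses, and compare D₀ across all three arms. If it differs, judge protection by absolute D at yield and stiffness in MPa/nm, reporting the baseline shift separately and percentages as secondary.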